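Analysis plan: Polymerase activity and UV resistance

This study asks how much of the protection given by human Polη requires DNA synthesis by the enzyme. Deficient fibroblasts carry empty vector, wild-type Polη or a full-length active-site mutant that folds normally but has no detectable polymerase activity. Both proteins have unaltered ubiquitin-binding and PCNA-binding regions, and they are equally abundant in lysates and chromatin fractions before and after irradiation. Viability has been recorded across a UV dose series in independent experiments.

The primary analysis will compare the mutant directly with wild type and vector.

We considered whether the substitution could exaggerate the importance of the activity it removes. That concern arises with Polη's ubiquitin-binding zinc finger, where point mutants can be depleted from chromatin and rescue worse than a nuclear-targeted truncation lacking the domain. Our mutant has an intact finger and occupies chromatin at wild-type levels. That source of exaggeration is absent, so no deletion series is planned.

Viability will be normalized to each pool's unirradiated control. Within each experiment, we will fit the survival curves and obtain D37, the dose leaving 37% survival. The fraction of rescue lost will be (wild-type D37 − mutant D37)/(wild-type D37 − vector D37). We will report its mean and confidence interval, treating independent experiments as the replicates.

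A value near one will mean that essentially all rescue requires catalysis, while a value clearly below one will indicate some protection without it. Conclusions will apply to ectopically expressed protein in this viability assay.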